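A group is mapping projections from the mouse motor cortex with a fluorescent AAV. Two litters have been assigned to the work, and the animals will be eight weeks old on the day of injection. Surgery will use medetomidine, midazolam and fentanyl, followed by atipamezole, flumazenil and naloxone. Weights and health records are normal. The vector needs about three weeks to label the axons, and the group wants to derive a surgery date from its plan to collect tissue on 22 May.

The age at which a mouse receives this anaesthetic determines whether it faces the delayed deaths seen in newborns. Below approximately 48 hours, pups wake after reversal but die 12-24 hours later, possibly because their hearts and breathing are immature.

A usable brain requires both survival and enough time for expression. The first requirement gives the condition that surgery must fall at least 48 hours after birth. The second gives surgery date = collection date − expression period. Only when that subtraction lands within the first two days of life does the newborn limit override it.

Here, 22 May minus 21 days is 1 May, when the mice will be 56 days old. They are young adults, for which this reversible combination is an established anaesthetic, and the age condition is met by many weeks.

The ordinary calculation therefore holds. The group should operate on 1 May with approved doses, warming, analgesia that persists after naloxone and routine postoperative observation, then collect the brains as planned and verify the labelling in sections.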